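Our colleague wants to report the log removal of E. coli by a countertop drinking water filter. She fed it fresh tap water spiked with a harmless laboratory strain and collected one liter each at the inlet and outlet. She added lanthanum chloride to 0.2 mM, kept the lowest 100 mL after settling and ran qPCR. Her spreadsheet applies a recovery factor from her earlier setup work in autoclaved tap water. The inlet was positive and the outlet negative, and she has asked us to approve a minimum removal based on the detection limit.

The share of bacteria that lanthanum brings down depends on the water, and a procedure that works in autoclaved tap water may concentrate nothing in fresh tap water. Her detection limit could therefore be several times higher than she thinks. The filter may also change the water chemistry, so inlet and outlet losses need not cancel. The removal claim should wait for a repeat.

1. Dissolve 1.68 g of sodium bicarbonate in each collected liter, giving 20 mM. This is the essential change. Insufficient alkalinity is the likely, though unproven, problem, and adjusting pH between 7 and 9 does not solve it.
2. Next add 2 mL of 100 mM lanthanum chloride, mix for 20 minutes and settle for 60 minutes.
3. Remove the top 900 mL, reserving an aliquot. Homogenize the rest before extraction.
4. Check capture by spiking non-autoclaved inlet and outlet water, with replicates at 0, 10 and 20 mM added bicarbonate. Measure DNA concentration (C) and volume (V) in the floc (f) and supernatant (s), and calculate efficiency (%) = 100 × CfVf / (CfVf + CsVs).
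5. Aim for more than 60%. A value near 10% means no enrichment, because she retains a tenth of the volume. If either phase is negative, efficiency is undetermined, and she should repeat with 10⁶-10⁷ CFU per liter.
6. Measure overall recovery in each water against a directly extracted spike. Check low spikes too, since nondetects are common around 10³-10⁴ CFU per liter.
7. Divide each measured concentration by its own recovery fraction, then calculate log₁₀(inlet / outlet). If the outlet remains negative, use the detection limit verified in that water to give a lower bound.

These factors apply only to her E. coli, because capture differs among species. If capture stays poor, she should collect the cells by membrane filtration.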